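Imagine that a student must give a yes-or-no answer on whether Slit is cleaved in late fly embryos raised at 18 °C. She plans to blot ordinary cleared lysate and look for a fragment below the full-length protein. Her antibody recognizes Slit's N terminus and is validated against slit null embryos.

**What could a rushed Slit blot get wrong?**

It could equate missing Slit-C with no cleavage. Some embryo extracts rarely show that fragment. Labs vary, so anyone relying on it should check their preparation, probing both ends and looking near 40 and 80 kDa.

**Does that threaten her answer?**

No. Her antibody detects Slit-N, which is readily seen and demonstrates cleavage. Recovering Slit-C would change nothing.

**What should she do?**

She should run the planned blot and answer yes if Slit-N appears.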